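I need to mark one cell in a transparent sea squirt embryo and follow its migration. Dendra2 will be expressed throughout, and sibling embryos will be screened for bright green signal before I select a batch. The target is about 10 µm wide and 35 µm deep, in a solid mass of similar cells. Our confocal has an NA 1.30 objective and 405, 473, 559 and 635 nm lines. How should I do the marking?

Poor expression in an unfamiliar animal would be most people's fear, but the screening covers that.

I am more concerned that the light must cross other sensitive cells to reach mine, and will cross more on leaving. Any reaction needing only that light can happen all along the way. With 405 nm I would probably mark a short column, and might later mistake its scattered members for my cell and its daughters.

Primed conversion should do better, probably because it requires two beams to overlap. At NA 1.30 it works without beam-separating equipment, with a gel-based axial width of 4–8 µm. Whether this embryo's optics preserve that is something I must test.

On spares, I will mount the target as near the coverslip as possible and use 2–4 µW at 473 nm simultaneously with 1–2 mW at 635 nm. I will scan a 4–5 µm circle at 2 µs per pixel, stopping at the shortest exposure that I can detect. Before I track anything, side views should show one red cell and the embryos should develop normally.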